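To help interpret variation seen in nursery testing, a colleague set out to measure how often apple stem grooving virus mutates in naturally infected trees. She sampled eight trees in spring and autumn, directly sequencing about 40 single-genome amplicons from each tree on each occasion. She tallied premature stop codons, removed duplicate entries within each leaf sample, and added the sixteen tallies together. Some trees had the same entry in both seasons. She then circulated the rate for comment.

Combine both seasons for each tree before removing duplicates. A stop found in spring and again in autumn probably arose once and persisted, yet the present tally scores it twice. Defective genomes may survive on proteins made by intact ones. That mechanism has not been shown in these trees, but shared linked mutations would support common ancestry.

Before merging, inspect the changes for signs of host editing or other hotspots, including a stop that recurs in many trees. Analyse such sites separately, and keep their repeats unless there is evidence of descent. Elsewhere, let each position and substitution contribute one event per tree, or one per founder lineage where separate origins are clear.

The rate is three times the number of events, divided by the possible stop-creating substitutions summed over all scored amplicons. Identical amplicons stay in that denominator. With 80 genomes per tree and ordinary polymerase error rates, merging will lose almost no independent mutations.

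Give an exact Poisson interval, and show the rate with every stop counted for comparison. Even the revised value may be high, because some lone stops are inherited or arise during laboratory reverse transcription.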